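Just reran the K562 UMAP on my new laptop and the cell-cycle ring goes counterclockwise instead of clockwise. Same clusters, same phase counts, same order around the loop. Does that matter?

No, it doesn't matter. UMAP orientation is arbitrary, so a mirror image with the same clusters, phase counts and order is the same result. Different package versions or numerical libraries on a new laptop can flip it, even with the same seed.

To match earlier figures, multiply one UMAP axis by -1. Save the coordinates with your object and plot from those to keep the layout fixed.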